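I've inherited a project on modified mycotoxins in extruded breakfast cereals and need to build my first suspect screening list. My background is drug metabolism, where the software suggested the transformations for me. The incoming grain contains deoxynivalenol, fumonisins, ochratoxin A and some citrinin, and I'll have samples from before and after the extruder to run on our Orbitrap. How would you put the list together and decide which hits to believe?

I'd build it by hand from the processing literature, since metabolism software misses much thermal chemistry. Include each parent plus:

1. For deoxynivalenol, add the 3-glucoside, acetates, isoDON, norDON A to C and DON lactone.
2. For fumonisins, add hydrolysed, partially hydrolysed, N-carboxymethyl and N-deoxyfructosyl forms.
3. For ochratoxin A, add the 2'R isomer, decarboxylated form, ochratoxin alpha, its amide and glucose esters.
4. For citrinin, add decarboxycitrinin, citrinins H1 and H2, phenol A and dicitrinins. Its sugar esters appear to lose CO2 readily, so list the decarboxylated conjugates (protonated, m/z 369.1544, 351.1438 and 531.2072).

Run both polarities. Believe hits within 5 ppm that have matching isotope patterns and two diagnostic fragments, recur in replicates and are absent from blanks. Thermal products should increase after extrusion. Heating each toxin alone and with glucose provides comparison spectra, but only standards confirm identity. Polymer-bound forms will need enzymatic digestion first. For a bound citrinin control, heat it with starch itself and digest with alpha-amylase.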